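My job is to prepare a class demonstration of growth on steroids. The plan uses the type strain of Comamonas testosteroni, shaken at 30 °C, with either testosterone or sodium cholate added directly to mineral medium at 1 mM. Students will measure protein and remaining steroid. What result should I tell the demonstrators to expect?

Two unlike substrates get the same handling, which can make one look poor if the handling suits only the other. I think of fly strains in sealed wells, where weekly transfers shorten some strains' lives, probably through condensation. With steroids, certain actinobacteria need a particular carrier for a particular substrate, so negatives require trials with methyl-β-cyclodextrin, tyloxapol and neither.

For that to mislead me, one of my pairs would have to depend on a carrier. This proteobacterium, however, is the classic degrader of both compounds, and its unaided growth on them is well established.

I will add both directly, with the ordinary steroid-free and uninoculated controls. The demonstrators should expect net protein to rise and steroid to disappear in both sets of cultures.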